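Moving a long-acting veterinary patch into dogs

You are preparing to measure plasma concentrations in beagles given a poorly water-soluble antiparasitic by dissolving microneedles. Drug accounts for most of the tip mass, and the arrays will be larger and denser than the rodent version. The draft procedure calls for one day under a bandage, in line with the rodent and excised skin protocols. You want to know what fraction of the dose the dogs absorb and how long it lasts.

Establish the wear time on live dogs before committing to the main experiment. Drug-rich tips that have not dissolved can come away with the patch, making a usable formulation look worthless.

This happens with large, dense islatravir patches thumb-pressed onto minipig abdomen. The formulation delivers within a day in rats and excised piglet skin, but can need two days or more in the living minipig. Absorption there is below 1% with 24 hours of wear and roughly 5–60% with 48. Neither the delay nor the two-day remedy has been established for your drug in dogs, so proceed as follows.

1. Apply the final patch to matched sites on live beagles, using the intended application method and bandage. Set aside unworn patches from the same batch.

2. Take half the patches off at 24 hours and the remainder at 48 hours. Wipe each site, and keep its patch, dressing and wipes.

3. Examine the arrays under magnification for remaining tips.

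4. Extract and assay the patches, dressings and wipes. Divide the total recovered from each site by the content of an unworn patch to obtain the fraction left over.

5. Compare the two times. If the later removal leaves less drug, extend wear. If both leave little, stay with one day. If both leave most of the load, try longer wear, improved insertion or reformulation, and repeat. A large residue reveals incomplete release without identifying the reason.

6. Dose dogs using only the selected wear time, and follow plasma across the intended dosing interval. This step is needed because load minus residue is merely the most that could have been absorbed.

7. Calculate each dog's absorbed fraction as (patch AUC ÷ patch load) ÷ (intravenous AUC ÷ intravenous dose), where AUC is the area under the plasma concentration curve.

Adopt the wear time that both releases the tips and gives adequate, lasting plasma levels in the dogs.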